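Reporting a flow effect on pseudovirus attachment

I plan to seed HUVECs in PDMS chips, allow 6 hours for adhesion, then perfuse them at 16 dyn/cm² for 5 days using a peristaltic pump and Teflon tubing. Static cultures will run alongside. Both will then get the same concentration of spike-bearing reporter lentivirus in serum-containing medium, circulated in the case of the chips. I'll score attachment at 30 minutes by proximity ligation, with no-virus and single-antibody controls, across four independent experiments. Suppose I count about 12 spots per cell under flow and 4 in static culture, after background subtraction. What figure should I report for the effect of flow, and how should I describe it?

Report about threefold more attachment under flow, at 12 versus 4 spots per cell. Calculate the ratio within each of the four experiments and give the geometric mean with its 95% confidence interval, treating experiments as the replicates.

Loss of virus to the Teflon or PDMS is unlikely to alter that finding. Serum proteins coat those surfaces and limit particle sticking, and the exposure lasts only 30 minutes. Any extra loss in the circuit would also lower the dose reaching the perfused cells, so it would make the increase slightly smaller and could not create it.

Describe the result as the overall effect of culture and exposure under flow. Your chips have both five days of shear conditioning and moving medium during the binding step, which replenishes particles near the cells. The ratio includes both contributions, so the wording should name the conditions without assigning the increase to a particular receptor or change in the cells. The no-virus and single-antibody controls support reading the spots as virus-dependent signal.

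A suitable sentence would be: "HUVECs cultured for five days and exposed to pseudovirus under flow at 16 dyn/cm² showed approximately threefold greater attachment at 30 minutes than static cultures given the same input concentration (12 versus 4 background-subtracted proximity ligation spots per cell; four independent experiments)."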